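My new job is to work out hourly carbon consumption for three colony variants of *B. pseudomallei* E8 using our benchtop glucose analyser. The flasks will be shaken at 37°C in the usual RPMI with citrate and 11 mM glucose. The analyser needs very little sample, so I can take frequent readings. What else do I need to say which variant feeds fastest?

I need to think about what the analyser sees. It responds to glucose, so a molecule converted to gluconate vanishes from its reading just as a consumed one does. E8 accumulates gluconate under exactly these conditions, to somewhere around 30–90% of the supplied sugar depending on the variant, before it declines again. That is enough to scramble my ranking, and more frequent glucose readings would do nothing to fix it.

Could I measure gluconate in one variant and scale the others? No, because their glucose traces could overlap while their gluconate levels differ widely.

So each reading needs a matching supernatant for a gluconate assay, starting at time zero. The analyser reports grams per litre, which I must convert to millimolar before adding the two. The drop in that total, divided by the hours between samples, is my net rate. I should also see whether growth looks reasonable once citrate and amino acid removal are counted.

I will order an enzymatic gluconate kit and rank all three variants on the combined decline per unit biomass.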